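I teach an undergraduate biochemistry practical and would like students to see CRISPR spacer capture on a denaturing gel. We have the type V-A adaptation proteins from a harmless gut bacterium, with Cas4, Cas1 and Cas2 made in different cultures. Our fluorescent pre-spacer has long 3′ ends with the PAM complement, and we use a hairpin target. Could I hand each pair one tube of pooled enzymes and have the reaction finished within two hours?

Two hours is enough, but plan on two enzyme tubes. Pooling risks a whole class of empty product lanes, because type V-A Cas1 can stop Cas4 from shortening those ends. The premixing used for some type I enzymes is not a safe guide.

Have students add tube A, giving 5 µM Cas4, to 10 nM pre-spacer in magnesium buffer with fresh 1 mM DTT. They leave it for half an hour at 18 °C. Tube B then supplies 1 µM Cas1, 5–10 µM Cas2 and 150 nM target for half an hour at 30 °C. EDTA and proteinase K end the reaction.

Rehearse both orders before term. The inhibition is documented only qualitatively, in one system, and your organism's Cas4 might instead require Cas1. Include a reaction lacking Cas4 and a pre-trimmed positive control. Also try several micromolar Cas4 doses and times, choosing one that shortens the DNA without destroying it.

For a one-tube version, try expressing all three proteins in the same cells and purifying them together.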